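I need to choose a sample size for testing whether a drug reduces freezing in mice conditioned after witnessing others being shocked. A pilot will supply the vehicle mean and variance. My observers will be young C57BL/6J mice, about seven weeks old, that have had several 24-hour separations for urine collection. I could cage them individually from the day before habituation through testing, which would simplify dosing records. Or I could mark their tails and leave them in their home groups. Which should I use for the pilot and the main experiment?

I should leave them in their home groups, before and between sessions, in both experiments. Young C57BL/6J observers with this history freeze less after about two days alone, mostly during their own tone–shock trials. Those are the trials my calculation depends on. Individual cages would lower the vehicle mean and leave less freezing for the drug to reduce.

For two equal groups, 80% power and a two-sided 5% test, I need roughly n = 16 × (SD/difference)² per group, before allowing for cage clustering. If I am looking for a fixed percentage reduction, a lower baseline shrinks that difference and, at the same SD, demands more mice.

Housing the vehicle and drug groups identically wouldn't restore the lost freezing. I don't know whether isolation weakens the boost from witnessing distress or lowers conditioning or freezing generally, but my choice is the same either way.

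I'll mark tails, keep four to a cage, and separate mice only briefly for dosing and testing. I'll score the initial tones separately and size the experiment from the group-housed pilot.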